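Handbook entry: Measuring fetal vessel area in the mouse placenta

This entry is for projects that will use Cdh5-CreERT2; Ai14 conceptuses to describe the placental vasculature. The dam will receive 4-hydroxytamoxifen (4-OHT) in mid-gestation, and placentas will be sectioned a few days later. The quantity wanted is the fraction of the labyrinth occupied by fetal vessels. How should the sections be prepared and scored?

The labyrinth contains trophoblast-lined maternal blood spaces, and this driver labels trophoblast as well as endothelium. With an E10.5 pulse and E12.5 collection, tdTomato appears in sinusoidal giant cells and syncytiotrophoblast layer I. Check the pattern afresh for other schedules.

1. Collect pulsed Cre-positive and Cre-negative placentas. Signal in the latter reveals background or reporter leak.
2. Co-stain for tdTomato, MCT1 (1:200) and Endomucin (goat 1:200 or rat 1:100). These markers identify layer I and endothelium independently of the reporter. MCT4 is no substitute, because it marks the unlabeled layer II.
3. Look for Cre-dependent tdTomato in MCT1-positive, Endomucin-negative cells. This establishes that trophoblast is labeled.
4. If you need to separate the syncytial layers, stain MCT1 with MCT4 (1:200) and image by confocal microscopy, since both are very thin.
5. Accept red linings as fetal vessels only in samples where endothelium is well labeled and MCT1-positive cells are not. Labeled trophoblast would add maternal spaces to your total.
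6. In all other samples, including unchecked ones, outline fetal vessels by Endomucin and score tdTomato within them.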